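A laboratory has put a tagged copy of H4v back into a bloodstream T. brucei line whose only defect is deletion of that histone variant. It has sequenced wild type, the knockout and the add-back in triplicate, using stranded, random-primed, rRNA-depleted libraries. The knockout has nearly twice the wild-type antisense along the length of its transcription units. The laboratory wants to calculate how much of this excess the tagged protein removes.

Begin with what contributes to a window's count. Let wild-type antisense be A, of which a fraction f rises k-fold in a mutant. The mutant contains A(1 − f) + Afk, so its ratio to wild type is R = 1 + f(k − 1).

A defect becomes hard to see when f is tiny. This is probably what happens after base J loss: depleted libraries hold 10 to 100 times more baseline antisense than poly(A) libraries, and only the latter reveal the peaks at termination sites. Work on J therefore needs selection, and an uncharacterized mutant needs both preparations.

Here the defect is H4v loss, and the quantity of interest is its broad excess, already visible at R near 2. Background is not hiding it, and poly(A) libraries would barely register it. The existing depleted libraries are the right data, and the ordinary analysis follows.

First, count both strands separately along the chromosomes in 5 kb windows advancing by 1 kb, using larger windows if necessary. Label antisense according to unit direction, noting that head-to-tail readthrough counts as sense.

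Second, because counts grow with sequencing depth, convert them to reads per million mapped reads. Dividing by total antisense or unit interiors would divide out R itself.

Third, calculate knockout over wild type, R(KO), and add-back over wild type, R(AB). Plot both against unit boundaries, confirm that sense coverage is unchanged, and summarize each unit, keeping any boundary peaks separate.

Finally, the original excess is A[R(KO) − 1], and the amount removed is A[R(KO) − R(AB)]. Dividing cancels A and gives:

Fraction rescued = [R(KO) − R(AB)] / [R(KO) − 1].

A value near one means full reversal, and a value near zero means none. Apply this to units with a clear knockout excess, and report it with replicate variation as rescue of steady-state antisense in rRNA-depleted RNA.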